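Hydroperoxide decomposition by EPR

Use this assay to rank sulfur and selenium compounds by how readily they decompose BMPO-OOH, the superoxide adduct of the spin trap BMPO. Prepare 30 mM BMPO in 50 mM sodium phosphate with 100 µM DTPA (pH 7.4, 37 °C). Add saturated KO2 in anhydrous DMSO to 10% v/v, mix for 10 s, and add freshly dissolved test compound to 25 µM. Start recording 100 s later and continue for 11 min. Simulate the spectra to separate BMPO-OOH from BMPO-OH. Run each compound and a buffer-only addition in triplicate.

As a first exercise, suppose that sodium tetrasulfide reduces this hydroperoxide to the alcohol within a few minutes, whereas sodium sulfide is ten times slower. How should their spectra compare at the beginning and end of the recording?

The tetrasulfide sample should already show substantial BMPO-OH in the first spectrum and be dominated by it in the last. The sulfide sample should begin much like the buffer control, mostly BMPO-OOH, and finish as a mixture with more BMPO-OH than the control.

Reducing the hydroperoxide leaves the nitroxide intact, so one EPR signal replaces the other. Recording spans about 1.7 to 12.7 min after addition. Taking illustrative half-times of 1 min for tetrasulfide and 10 min for sulfide, conversion would be roughly 70% and 10% at the start, and essentially complete and roughly 60% at the end. The 100 s delay therefore hides much of the tetrasulfide reaction, which limits how precisely its rate can be measured, but leaves the ranking obvious.

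The two adducts have overlapping four-line patterns, so compare their simulated fractions. BMPO-OOH also decays slowly by itself, and the buffer-only runs supply that baseline at each time point. The expected order of BMPO-OOH loss is tetrasulfide, then sulfide, then buffer.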